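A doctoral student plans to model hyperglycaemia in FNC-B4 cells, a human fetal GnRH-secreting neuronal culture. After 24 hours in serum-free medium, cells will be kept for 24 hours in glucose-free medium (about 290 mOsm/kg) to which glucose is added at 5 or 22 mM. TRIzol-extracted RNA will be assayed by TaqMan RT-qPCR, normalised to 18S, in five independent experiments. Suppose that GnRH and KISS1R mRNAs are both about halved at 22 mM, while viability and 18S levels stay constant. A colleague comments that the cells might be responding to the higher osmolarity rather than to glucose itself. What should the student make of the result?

Raising glucose from 5 to 22 mM adds 17 mOsm/kg, taking the medium from about 295 to 312 mOsm/kg, an increase of under 6%. For the colleague's explanation to hold, that small shift would have to halve two transcripts after 24 hours.

Even an impermeant solute would initially shrink cells by only about 5% at this dose, and volume regulation would soon compensate. Glucose also enters cells, somewhat reducing its effective osmotic pull. Strong hypertonic transcriptional responses generally involve increases of roughly 100 mOsm/kg, and GnRH neurons are not specialised osmosensors. Constant viability and 18S do not exclude a subtle osmotic effect, but they argue against general injury or a normalisation artefact. By contrast, a more than fourfold rise in glucose is a substantial metabolic stimulus for cells of a glucose-responsive lineage.

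The student should therefore interpret the result as high glucose most likely lowering GnRH and KISS1R expression in this culture. Osmolarity is an improbable explanation for an effect this large. Adding an arm with 5 mM glucose plus 17 mM mannitol would answer the colleague cheaply, and it should resemble the 5 mM control. The conclusion applies to mRNA levels, since secretion has not been measured.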